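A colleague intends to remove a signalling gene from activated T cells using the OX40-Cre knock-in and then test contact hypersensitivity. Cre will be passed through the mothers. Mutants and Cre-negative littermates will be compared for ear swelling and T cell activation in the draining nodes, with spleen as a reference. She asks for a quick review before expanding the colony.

A hasty result could credit T cells with a response that starts in the skin. This driver recombines a Rosa26 reporter in healthy epidermis and hair follicles despite maternal transmission. With floxed IKK2, deletion outside T cells drives skin lesions, and even wild-type T cells become activated and accumulate in the draining nodes. My bet for the culprit there is the keratinocyte, and I would suspect her gene is lost from those cells too.

She should sort keratinocytes, T cells and B cells from healthy mutants and Cre-negative littermates, then quantify deleted and intact alleles by PCR. Deletion in B cells or Cre-negative mice would suggest a germline event, which a deleted band from a mutant's ear cannot establish.

If keratinocytes are recombined, my first try would be mutant marrow into irradiated Cre-negative hosts, with control marrow and wild-type marrow into mutants alongside. A response that follows the donor implicates marrow-derived cells, though not specifically T cells. I recommend holding the expansion until the sorted-cell PCR is done.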